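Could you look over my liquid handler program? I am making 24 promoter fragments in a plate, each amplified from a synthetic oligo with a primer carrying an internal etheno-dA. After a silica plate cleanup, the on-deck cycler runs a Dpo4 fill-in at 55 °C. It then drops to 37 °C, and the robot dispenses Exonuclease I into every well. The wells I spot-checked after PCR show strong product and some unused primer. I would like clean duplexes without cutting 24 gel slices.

Insert another silica plate purification immediately after the 55 °C step, then digest the eluates in 1X ThermoPol buffer. In your current program, cooling lets unused primers pair through short matches while Dpo4 is still active and supplied with dNTPs. It can extend them into double-stranded dimers that Exonuclease I cannot digest, and even prompt dispensing may not prevent this. Purification removes both polymerase and nucleotides. Skip it only for wells with no detectable primer on a sensitively stained denaturing gel. Evidence here is only qualitative, so inspect several finished wells for new short bands.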